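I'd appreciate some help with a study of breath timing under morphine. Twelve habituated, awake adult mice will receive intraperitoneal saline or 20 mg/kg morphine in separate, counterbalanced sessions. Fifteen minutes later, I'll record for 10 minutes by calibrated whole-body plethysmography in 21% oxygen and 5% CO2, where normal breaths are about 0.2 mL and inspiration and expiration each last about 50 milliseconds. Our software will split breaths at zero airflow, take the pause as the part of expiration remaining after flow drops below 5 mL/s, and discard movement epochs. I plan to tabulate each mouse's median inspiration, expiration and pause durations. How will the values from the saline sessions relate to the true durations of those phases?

I picture the mouse being picked up, injected and placed in the chamber. It is briefly aroused, then settles, and as CO2 rises it breathes fast and deeply. Could I be measuring handling stress or sniffing instead? Habituation, the fifteen-minute wait and movement exclusion should limit that, and medians will resist a short settling period. I expect it to be in the intended state, running one breath into the next with little or no real pause.

Then I follow one of those breaths out. Exhaling 0.2 mL in 50 milliseconds gives a mean flow of only 4 mL/s. If the waveform is roughly a half sine, it peaks at about 6.3 mL/s. The 5 mL/s threshold is therefore about 80% of peak flow, and the mouse is still exhaling vigorously when the software declares a pause. On that waveform, flow falls through the threshold about 35 milliseconds into expiration, leaving 15 milliseconds labelled as pause while about a fifth of the breath is still leaving. An earlier peak with a decaying tail would lengthen that false pause. A slightly shallower breath, below roughly 0.16 mL, would never reach the threshold, so its whole expiration might be scored as pause, or the pause left undefined.

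I therefore expect saline inspiration and total expiration, both set by zero crossings, to be about right at 50 milliseconds each, but the pause to be greatly overestimated, at roughly 15 to 30 milliseconds when the truth is near zero. If your expiration column excludes the pause, it will be too short by the same amount. I would lower the threshold to around 0.5 mL/s, provided that clears the noise, and check it against raw traces. Otherwise morphine's reduction of expiratory flow will also masquerade as longer pauses. Saved traces can simply be reanalysed.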